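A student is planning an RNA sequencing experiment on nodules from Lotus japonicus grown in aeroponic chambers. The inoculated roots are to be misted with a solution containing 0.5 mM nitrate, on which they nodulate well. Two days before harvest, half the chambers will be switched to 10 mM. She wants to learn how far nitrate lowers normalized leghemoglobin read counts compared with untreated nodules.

**Does good nodulation show that her controls are unaffected?**

No. Just two days at 0.5 mM can remove roughly a third to two thirds of leghemoglobin transcripts.

**Would deeper sequencing help?**

No, because the loss occurs in the plant. If control expression is already halved, a tenfold repression reads as fivefold on any instrument.

**How should she run the chambers?**

She should mist without nitrogen from inoculation, then assign 0, 0.5 or 10 mM KNO₃, or matching KCl, for the last two days. Every fold change should use 0 mM as its baseline.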